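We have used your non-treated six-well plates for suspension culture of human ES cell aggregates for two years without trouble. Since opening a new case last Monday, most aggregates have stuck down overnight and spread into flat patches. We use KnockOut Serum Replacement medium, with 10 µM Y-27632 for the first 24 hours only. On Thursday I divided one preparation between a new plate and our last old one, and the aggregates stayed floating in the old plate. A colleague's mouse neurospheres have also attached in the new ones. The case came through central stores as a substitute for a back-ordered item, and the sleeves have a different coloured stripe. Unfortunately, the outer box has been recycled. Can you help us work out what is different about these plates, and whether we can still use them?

The substitutes are most likely tissue culture treated plates. Your split preparation and the neurospheres both point to the plastic, so there is no need to change your medium or Y-27632. Less likely, they are untreated plates with a more adhesive surface, or a faulty lot.

The stripe alone won't identify them. Please send us photographs of both sleeves and any product or lot numbers, and ask stores which item they issued. Meanwhile, put a 20 µl drop of water in a dry well of each type, using an unused old well if you have one. Water beads on untreated polystyrene and spreads on a treated surface.

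I wouldn't use them for suspension as they are, but you can coat them. Dissolve poly-HEMA at 20 mg/ml in 95% ethanol, which takes several hours at 37°C or overnight. Add about 1 ml per well, dry overnight in the hood and rinse twice with PBS. A commercial anti-adherence rinse is quicker, though less dependable on treated plastic. Test one well overnight first.

Ultra-low attachment plates are the safest stopgap, and sterile bacteriological Petri dishes usually work too. Move any aggregates still floating with a wide-bore tip, but restart flattened ones, since attachment alters differentiation.

Ask stores to replace the case and mark your order as no substitutions. If the plates prove to be treated, they can go to adherent culture.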